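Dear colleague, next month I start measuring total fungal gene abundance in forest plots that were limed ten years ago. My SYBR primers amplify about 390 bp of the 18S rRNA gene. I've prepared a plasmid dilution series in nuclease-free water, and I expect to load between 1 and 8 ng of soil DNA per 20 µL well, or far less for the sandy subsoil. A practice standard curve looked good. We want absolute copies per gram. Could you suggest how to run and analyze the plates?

Put carrier DNA in the master mix that goes into every well, beginning at 0.05 ng/µL final. Your standards will otherwise have far less DNA than most of your soils, and at this product length that can make them amplify less efficiently. The soils would then appear to hold several times more copies than they do. Your practice curve cannot reveal whether the two behave alike.

Here is the order I would work in.

**Prepare the reagents.** Use pUC19 after checking it for primer matches. I would avoid salmon DNA here because 18S primers might recognize it. Linearize your standard as well, although that does not replace carrier.

**Build the reactions.** Combine 10 µL of 2x mix, each primer at its optimized concentration (usually 0.2–0.4 µM), 1 µL of 1 ng/µL carrier, template and water to 20 µL. Treating just the standards would leave your subsoil wells at a disadvantage.

**Run one setup plate.** Cross four carrier levels, 0, 0.025, 0.05 and 0.1 ng/µL, with a concentrated standard, a dilute standard, topsoil, subsoil and blanks. Stop at 0.1, since more can make apparent efficiencies implausibly high. Only one laboratory's evidence supports this approach and mixes differ, so this plate matters.

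**Measure efficiency well by well.** Save the data before baseline subtraction, with ROX normalization if you use it. Have LinRegPCR set the baselines and fit four to six exponential cycles of log10 fluorescence against cycle number. Convert with 100 × (10^slope − 1). Select the lowest carrier level at which all templates agree, aiming for 70–110%.

**Validate the result.** Copy estimates should barely move when you shift the threshold tenfold. Blanks must stay negative, and melt profiles should not change. Check soil inhibition independently, and ideally measure fungal genomic DNA of known target content at high and low inputs.

Then run all plots with that recipe, interpolate, and scale to dry soil mass.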